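Dear Student,

What does a reagent actually recognise once it leaves home? QUMA-1 is a dye for four-stranded RNA in human cells. Put it on fixed malaria parasites and the staining looks fine, but much of it is DNA, as you discover by digesting DNA and RNA on separate slides.

CD115 has a similar weakness as a badge of macrophages. In the resting mouse abdomen, cells that appear to be dendritic cells wear it too, and it takes an unrelated stain, RELMα, to divide them. Both errors enlarge the intended category, and both are found by identifying its members another way.

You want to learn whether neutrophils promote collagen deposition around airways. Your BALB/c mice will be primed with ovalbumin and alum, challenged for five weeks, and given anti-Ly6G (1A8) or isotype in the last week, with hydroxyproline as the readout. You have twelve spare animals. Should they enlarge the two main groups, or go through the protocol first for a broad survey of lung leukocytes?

Your design also trusts a lone label to define its target, and replication only makes a misattribution more precise. The allergic lung is your new territory, with eosinophils in the position of the DNA or the dendritic cells. If they promote collagen and vanish with treatment, larger groups would merely strengthen a false claim about neutrophils.

Choose the survey. In type 2 inflammation, lung eosinophils can express Ly6G and be lost along with neutrophils, probably through antibody binding, though neutrophils may also help recruit them. Give six mice 1A8 and six isotype. Measure eosinophil Ly6G in the controls against a fluorescence-minus-one sample, and count both populations in all twelve without relying on Ly6G. Unlike a doubtful stain, a depletion can't be sorted out afterwards, so if eosinophils drop, build anti-CCR3 and its isotype into the main experiment.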